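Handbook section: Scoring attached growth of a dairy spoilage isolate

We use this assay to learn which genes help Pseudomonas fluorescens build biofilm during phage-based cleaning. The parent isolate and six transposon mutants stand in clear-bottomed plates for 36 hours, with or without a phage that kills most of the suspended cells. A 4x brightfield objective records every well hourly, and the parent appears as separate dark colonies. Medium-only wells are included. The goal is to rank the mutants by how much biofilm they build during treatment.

Strains that may make little matrix are being imaged amid heavy lysis. Such cells can gather into large aggregates without any matrix, possibly pushed together by released polymers, while the parent forms none. Counting everything dark can therefore make the most defective mutant look normal. Medium-only and untreated wells may give no warning.

1. Run a matrix-null strain with and without phage for all 36 hours, because whatever it forms defines a false positive. It must lack essential synthesis genes, since regulatory mutants may retain some matrix. Redundant matrices may require several deletions.
2. Invert the images, normalize local contrast, apply a Gaussian blur, use one fixed threshold, and median-filter the mask. Normalization favors compact colonies over broad structures.
3. Compare connected-object areas in phage-treated null wells with those of parent colonies over time. The false objects may be the larger ones, so speck removal is insufficient.
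4. Set a maximum area that rejects the aggregates but keeps mature parent colonies. Apply it to every well so that scores remain comparable.
5. Sum inverted intensity inside the retained mask to obtain biomass. Record excluded aggregates separately, because they are a real phenotype.
6. Test wells not used for tuning before fixing the settings. The treated null should score near zero, merged parent colonies and small mutant colonies should remain, and nearby cutoffs should give the same conclusions.
7. Confirm the ranking with a matrix stain or reporter, because a filter tuned to remove mutant objects cannot prove a defect.

Use matrix labeling if growth is confluent or the sizes overlap. If true communities are very large, also skip local normalization: fit a Gaussian mixture to the intensities, subtract the lowest component mean, and apply a fixed threshold.

Support for this filter is limited to one species and one phage, so let step 1 decide whether our isolate needs it.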